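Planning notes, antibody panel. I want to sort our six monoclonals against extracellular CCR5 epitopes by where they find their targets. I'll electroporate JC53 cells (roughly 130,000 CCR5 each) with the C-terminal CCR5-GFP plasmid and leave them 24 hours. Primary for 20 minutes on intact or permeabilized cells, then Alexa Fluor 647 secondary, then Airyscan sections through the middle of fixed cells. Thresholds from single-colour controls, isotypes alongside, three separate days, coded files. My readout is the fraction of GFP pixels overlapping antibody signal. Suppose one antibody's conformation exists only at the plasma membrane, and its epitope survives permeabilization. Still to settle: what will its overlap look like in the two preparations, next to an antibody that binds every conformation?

Let's draw a middle section as a green rim with some green inside, from receptor in the secretory pathway and endosomes. Our denominator is all the GFP-positive pixels. For illustration, we'll put 60% at the rim and 40% inside. On intact cells, both antibodies can reach only the rim. Permeabilization opens the interior, but only the antibody that binds every conformation finds anything there.

Could the GFP on the tail shift that split by altering trafficking? It could somewhat, but both antibodies are scored against the same tagged population. Moving from 60:40 to 80:20 shrinks the contrast without changing its direction. We would lose the comparison only if nearly all the GFP sat in one compartment. That is unlikely, since tagged CCR5 reaches the surface and a cell 24 hours after electroporation is still making and moving receptor. The untagged CCR5 adds antibody signal at the rim, but adds no pixels to our denominator.

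We should also consider uptake if the intact cells are alive and warm during the primary. Twenty minutes could carry some antibody into endosomes, although it would have to reach much of the internal GFP to erase the contrast. That is unlikely, particularly for the biosynthetic pool, and staining cold or after fixation prevents it.

So we expect the surface-only antibody to give a rim and about the same partial overlap in both preparations, up to roughly 0.6 in our sketch, or lower if its conformation is sparse or patchy. The antibody that binds everything should give about 0.6 on intact cells and rise towards 1 after permeabilization, falling somewhat short because of thresholds. A flat result beside that rise identifies the surface-restricted antibody, and the rise also confirms that permeabilization worked.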